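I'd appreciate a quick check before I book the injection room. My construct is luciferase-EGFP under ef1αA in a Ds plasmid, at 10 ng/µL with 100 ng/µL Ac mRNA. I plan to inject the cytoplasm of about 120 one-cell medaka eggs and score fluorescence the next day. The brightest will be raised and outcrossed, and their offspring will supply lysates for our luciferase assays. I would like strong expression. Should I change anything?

Keep injecting into the cytoplasm as planned. Yolk delivery of this mixture pays off when the injected eggs themselves are lysed whole at one day, because protein made outside the embryo then adds to the yield. Your injected fish will be breeders, so the construct has to reach their germ cells, and material passes poorly from medaka yolk into the embryo. Aim for the single cell, raise healthy embryos with widespread fluorescence in the body, and outcross them. Then screen the offspring for transmission and expression strength.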